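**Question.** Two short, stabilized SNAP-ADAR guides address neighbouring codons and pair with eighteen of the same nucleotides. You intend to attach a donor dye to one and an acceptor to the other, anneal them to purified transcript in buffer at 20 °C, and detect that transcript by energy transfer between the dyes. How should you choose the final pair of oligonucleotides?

**Model answer.** A shared binding site is not always an obstacle. Agents that leave a durable change can use it one after another, and this is probably why overlapping guides can be co-transfected for editing: each departs, while its edit stays.

Taking turns succeeds only when something records each visit. In this assay nothing does. Energy transfer requires both dyes to be on the same transcript at the same moment, and the eighteen shared nucleotides can form a normal duplex with only one guide at a time. Faster exchange would not help.

The conventional redesign is therefore correct. Keep one guide and move the other to an adjoining, non-overlapping sequence, leaving a gap of a few nucleotides. Put the dyes on the ends that face each other, and anneal both to the transcript.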